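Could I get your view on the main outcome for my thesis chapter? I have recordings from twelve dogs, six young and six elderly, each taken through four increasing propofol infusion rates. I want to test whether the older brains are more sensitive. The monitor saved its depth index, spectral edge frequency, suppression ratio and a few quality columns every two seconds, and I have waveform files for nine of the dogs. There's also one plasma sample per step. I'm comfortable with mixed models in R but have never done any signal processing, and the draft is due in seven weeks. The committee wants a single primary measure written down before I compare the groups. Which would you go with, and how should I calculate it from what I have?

I'd use the monitor's suppression ratio. It's available for all twelve dogs, needs no signal processing and has a clear physiological meaning. The depth index is calibrated for humans, and spectral edge becomes misleading once suppression begins.

For each dog and step, average the ratio over the five minutes before the plasma sample, provided the rate was unchanged throughout. Write down your quality rules first, such as requiring at least half the rows to be valid, but don't define validity by the artifact column alone. SedLine, for one, sometimes flags suppressed EEG in dogs as artifact, so dropping those rows could understate suppression. This may matter little with propofol, but check whether exclusions cluster at deep steps, and report results with and without them.

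Model those 48 values against centered, measured plasma concentration and age group, with a random intercept for dog. Using concentration helps separate brain sensitivity from slower clearance. Make the age difference at matched concentration your single test, report its confidence interval, and treat the interaction as secondary. A logit transform with a small prespecified offset helps if values crowd the limits.

Before committing, spend a day with the age labels hidden. View the nine waveform files to confirm that reported suppression matches flat stretches, and check the pooled distribution. If most dogs barely suppress, or the ratio disagrees with the traces, make spectral edge from unsuppressed periods the primary instead, summarized as a median over the same windows. Put that rule in your committee statement, and keep the depth index secondary.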